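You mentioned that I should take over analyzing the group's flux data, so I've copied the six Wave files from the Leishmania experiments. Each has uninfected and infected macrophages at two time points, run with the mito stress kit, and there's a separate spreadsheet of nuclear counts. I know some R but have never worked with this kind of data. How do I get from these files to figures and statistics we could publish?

Use Wave to check and export the data, then do everything else in one R script. First find out which files came from independent donors, mice or cultures, because those determine your n. Wells are technical replicates.

Inspect each well's trace and the background wells, recording exclusions for failed injections or lost cells. Export the unnormalized rates to Excel, read them with readxl, and join the nuclear counts by plate and well. Check that parasite nuclei weren't counted, then express OCR per 1,000 macrophages.

For each well, take nonmitochondrial respiration as the minimum after rotenone/antimycin. Subtract it from the last baseline reading for basal respiration, the highest FCCP reading for maximal, and the lowest oligomycin reading for proton leak. ATP-linked respiration is basal minus leak, and spare capacity is maximal minus basal. Check one plate against Agilent's Seahorse Analytics to catch coding errors.

If infected wells consistently end high or give negative basal or leak, don't zero or discard them. FCCP followed by the inhibitors may trigger an oxidative burst that inflates the background. That is uncertain for Leishmania, so you would need a repeat, taking each condition's background for those two parameters from matched wells without FCCP.

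Average the wells per condition within each experiment. With lmerTest, fit lmer(log(value) ~ infection * time + (1 | experiment)), then use emmeans to compare infected with uninfected at each time, with Holm correction. Skip the log for parameters near or below zero. If the model struggles, paired t tests are a reasonable alternative.

For figures, use ggplot2 to show mean OCR traces with injections marked, alongside paired dot plots of the experiment means. Report effect sizes with confidence intervals.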